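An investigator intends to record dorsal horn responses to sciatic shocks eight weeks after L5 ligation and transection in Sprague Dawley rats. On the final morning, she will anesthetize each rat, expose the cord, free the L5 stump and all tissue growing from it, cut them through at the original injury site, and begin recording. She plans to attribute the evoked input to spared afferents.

1. When would this attribution be unsafe?

It is unsafe from two weeks onward if L5 is neither tested nor interrupted. Rat L5 axons grow around the ligature, conducting sciatic volleys by then and reaching the paw by three to four weeks.

2. Which detail settles her case?

She cuts the stump and all regrowth immediately before recording, which abolishes evoked L5 responses however much had reconnected.

3. What should she conclude?

Only spared afferents can deliver the volley to the cord, so she should assign the input to them as intended.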